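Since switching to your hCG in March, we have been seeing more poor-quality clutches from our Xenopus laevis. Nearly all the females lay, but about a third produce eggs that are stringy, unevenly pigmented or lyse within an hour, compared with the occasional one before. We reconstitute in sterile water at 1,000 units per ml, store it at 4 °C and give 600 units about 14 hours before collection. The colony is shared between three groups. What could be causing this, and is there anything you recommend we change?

Our best bet is the condition of the females, although the timing means the hCG deserves a direct comparison. Your preparation and dose are standard, and nearly all the frogs laying shows that the hormone is active.

- Too little rest is the likeliest cause in a shared colony. Check the poor layers against all three groups' records, allow at least three months between ovulations and retire repeat offenders. Females unused for a year or more can also give a poor first clutch.
- Husbandry may have changed around March. Check temperature, water quality, feeding and new arrivals, aiming for a steady 18 °C or so.
- Eggs may be ageing before collection, particularly in a warm room. Hold injected females at 16 to 18 °C, check from 12 hours and use freshly squeezed eggs or collect promptly from 1x MMR.
- Effective potency can differ between products. Try 400 to 500 units, with 50 units of PMSG three to five days earlier if laying becomes unreliable. Use reconstituted hCG within a week or freeze single-use aliquots.

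The quickest test is to inject well-rested females from the same tanks with either a fresh vial of ours or your previous product, ideally six each, on the same evening. Poor eggs in both groups point to the colony. If only ours performs badly, return to your previous product and send us the lot number so we can investigate.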